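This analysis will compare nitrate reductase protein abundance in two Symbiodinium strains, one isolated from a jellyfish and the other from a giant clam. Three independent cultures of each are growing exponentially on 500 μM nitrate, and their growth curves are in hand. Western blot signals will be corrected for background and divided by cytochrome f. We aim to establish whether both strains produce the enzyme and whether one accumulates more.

We will first withhold nitrogen for four days, then supply 500 μM nitrate without ammonium under about 150 μmol photons per square metre per second. Samples taken at zero, three and six hours will be processed immediately. Direct harvesting could leave both strains blank, because steadily growing cells often contain little detectable enzyme, whereas starved cells accumulate it on resupply. Blank replete lanes will therefore establish neither assay failure nor absent assimilation. Since these timings come from few strains, we will pilot each for a low baseline and reproducible rise.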